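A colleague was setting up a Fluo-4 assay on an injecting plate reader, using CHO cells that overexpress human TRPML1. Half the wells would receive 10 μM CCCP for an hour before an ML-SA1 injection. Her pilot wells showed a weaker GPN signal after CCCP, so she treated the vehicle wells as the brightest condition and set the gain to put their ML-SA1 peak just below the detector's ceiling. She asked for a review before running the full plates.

Plates read at that gain could report no effect of CCCP when the agonist response has actually grown, because the treated peaks would be clipped.

GPN roughly reports how much calcium the lysosomes hold. The ML-SA1 peak also depends on how readily TRPML1 opens, since release must outrun clearance. Sustained oxidant production raises open probability, which can drain part of the store and still speed up evoked release. Abundant channel expression does not prevent this, so the CCCP wells are likely to be the brightest.

She should lower the gain, check that the dye is not saturated, and use a submaximal agonist dose. GPN and ML-SA1 belong in separate wells, in calcium-free buffer with 1 mM EGTA. For each compound, she should subtract baseline and divide the CCCP peak by the vehicle peak.

A GPN ratio under one alongside an ML-SA1 ratio over one would suggest a sensitized, continuously leaking channel. The leak remains an inference, and whole-endolysosome recording can test for the raised basal current. Nearly empty stores could erase the enhancement.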